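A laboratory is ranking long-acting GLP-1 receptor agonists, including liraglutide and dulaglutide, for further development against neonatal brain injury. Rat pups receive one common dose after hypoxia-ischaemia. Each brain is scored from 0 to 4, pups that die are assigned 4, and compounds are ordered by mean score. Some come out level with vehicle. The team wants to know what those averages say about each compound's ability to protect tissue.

Ranking on these means would treat a compound that both helps and harms as one that does nothing. To see why, let V be the vehicle mean, assuming no vehicle deaths. Suppose a drug removes P points of injury but adds H by lowering blood glucose. Survivors then average roughly S = V − P + H. If a fraction d dies, the reported mean is

M = (1 − d)(V − P + H) + 4d.

Thus M can equal V despite a large P, either because H cancels P or because d reaches (V − S)/(4 − S). A common dose does not equalise H or d. In injured mouse pups, semaglutide can cause sustained hypoglycaemia and deaths at a dose where exendin-4 does not. Each term therefore needs its own check.

1. To detect the source of H, measure glucose for every compound and vehicle before dosing and after 30 minutes, 2 hours and 24 hours. This is the decisive step, and it needs injured pups because healthy ones may cope better.
2. To separate d from S, report deaths and survivor scores alongside M.
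3. To shrink H, correct any fall with oral glucose, beginning at 2 mg/g and adjusting after remeasurement.
4. To retain P with less harm, titrate each compound separately, including downwards, beginning with single injections. Seek protection with normal glucose and no surplus deaths.
5. Before attributing a small P to poor penetration, measure brain cAMP as an indirect marker. Merely changing route may leave H intact.
6. To test for cancellation, give vehicle, the original dose and a reduced dose with and without glucose. Restored protection at the original dose, against supplemented vehicle, supports it.
7. To avoid overstating P through cooling, measure temperature after return to the dam.

Masking is a likely explanation drawn from sparse mouse evidence, and these compounds in rats may behave differently. Where glucose remains normal, examine exposure, timing and power.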